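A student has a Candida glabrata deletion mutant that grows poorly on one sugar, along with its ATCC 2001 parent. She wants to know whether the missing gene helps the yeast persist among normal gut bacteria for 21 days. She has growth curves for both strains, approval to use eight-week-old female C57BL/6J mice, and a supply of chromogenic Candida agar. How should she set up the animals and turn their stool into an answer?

The usual approach adds antibiotics to get plentiful colonies, but even one drug disturbs the competitors that might expose this mutant's weakness. The design follows from what produces a colony count.

First, the yeast population reflects growth minus loss amid those competitors. To preserve them, keep acclimated mice in filter-top cages on standard chow and plain water from arrival, without immunosuppression. Gavage 10⁸ cells once, and give separately housed controls buffered saline.

Second, stool contains both passing inoculum and established yeast. The inoculum washes out, so carriage shows as a later plateau. Sample each mouse on days 1, 3, 7, 10, 14, 17 and 21, and finish by plating the cecum, the main reservoir.

Third, a plate receives only part of a sample. Suspend m grams containing B colony-forming units (CFU) per gram in volume V, dilute by a factor D, and spread volume v on the chromogenic agar. The expected count is N = Bmv/(VD), so B = NDV/(vm).

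Setting N to one gives the detection limit. For 50 mg in 1 mL, with 0.1 mL plated undiluted, that is 200 CFU/g. Untreated cecal carriage is around 10³ CFU/g, or just five colonies. Therefore, weigh samples, plate undiluted, and use less buffer or more plates when counts are sparse. Demanding 10⁵ CFU/g would reject a working model.

Finally, growth may never balance loss. Three-week carriage is supported by only one facility. Elsewhere, similar doses can become undetectable within 2–6 days, and nobody knows why. She must therefore begin with an untreated wild-type pilot across several cages, accepting it if most mice plateau and remain positive on day 21 with negative controls. If it fails, she should check inoculum viability and the detection limit, while recognizing that clearance may be real. Ampicillin at 1 mg/mL in the water is then a fallback that changes the microbiota.

If it passes, she can compare strains by both log CFU/g and the fraction still positive, since a defect may appear as clearance.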